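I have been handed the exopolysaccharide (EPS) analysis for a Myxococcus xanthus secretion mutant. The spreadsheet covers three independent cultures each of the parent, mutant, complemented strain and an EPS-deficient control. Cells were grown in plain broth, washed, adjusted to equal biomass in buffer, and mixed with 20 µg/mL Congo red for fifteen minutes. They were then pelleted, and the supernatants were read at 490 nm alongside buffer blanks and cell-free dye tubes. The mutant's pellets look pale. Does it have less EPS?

A secretion mutant looking pale with Congo red makes me ask when the cells met the dye. If cells must grow on it, routine concentrations can inhibit a strain with a weak envelope. The spot then holds less material and can look deficient even when EPS is normal. Complementation restores resistance as well, so it would not resolve that ambiguity.

These cells finished growing in plain broth, and their biomass was matched before a brief exposure in buffer. The dye had no opportunity to change how much material grew. Plating efficiencies would add nothing to this comparison, so I will do the usual binding calculation.

1. I will subtract the buffer blank from each absorbance and confirm that the readings lie within the instrument's linear range.

2. For each tube, I will calculate the fraction bound as 1 − (supernatant absorbance / cell-free dye absorbance). Cells that bind less dye leave more in solution, so pale pellets should go with higher readings.

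3. I will check that the parent binds clearly more than the EPS-deficient control. That gap shows the useful range of the assay, and the control shows how much binding to regard as background.

4. I will plot all three cultures for each strain and estimate the difference between mutant and parent with a confidence interval. Any repeated readings of one culture get averaged first.

5. I will see whether the complemented strain returns toward the parent's value, which would tie the difference to the disrupted gene.

If the numbers bear out the pale pellets and complementation restores binding, I will report reduced cell-associated EPS as measured by Congo red binding. My methods paragraph will give the growth medium, biomass adjustment and staining time so that readers can see what was compared.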